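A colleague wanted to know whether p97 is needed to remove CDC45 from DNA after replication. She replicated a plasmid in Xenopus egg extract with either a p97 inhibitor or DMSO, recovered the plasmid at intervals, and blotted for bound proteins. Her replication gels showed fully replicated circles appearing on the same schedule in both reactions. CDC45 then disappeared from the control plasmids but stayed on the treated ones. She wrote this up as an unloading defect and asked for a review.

Her reading is sound. The thing to establish in any such experiment is that replication finished, because an unfinished fork holds CDC45 just as a terminated, uncleared replisome does.

That becomes difficult when asynchronous cultured cells spend several hours in a p97 inhibitor. The drug appears to slow all phases together, so the DNA histogram can look normal while cells barely advance. In that setting, you would label S-phase cells with EdU before treatment and follow their DNA content.

She worked with a plasmid in egg extract, however. There is no population of cells spread around a cycle, and she has not inferred progress from phase fractions. Her gels follow a single round of replication directly and show it reaching completion in both reactions. An EdU chase would add nothing, so she can finish the analysis in the usual way.

1. Quantify the completed products at each time, and plot the inhibitor and DMSO reactions together.
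2. Quantify CDC45 from unsaturated blots. Subtract the background from a pull-down without plasmid, and normalise to the amount of plasmid recovered.
3. Plot bound CDC45 on the same time axis as replication. Make the main comparison after completed products have reached their plateau in both reactions.
4. Probe for a GINS subunit and MCM7 to check that the rest of the helicase stays too. Ubiquitylated MCM7 should accumulate if the helicase is being marked for removal but not extracted.
5. Repeat with independent extract preparations, keeping the DMSO concentration equal between reactions.

The third step carries the argument, since CDC45 that persists after the DNA has been fully copied cannot be put down to forks that are still on their way. She should show the gels beside the blots and keep her conclusion that p97 activity is needed for unloading in this extract.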